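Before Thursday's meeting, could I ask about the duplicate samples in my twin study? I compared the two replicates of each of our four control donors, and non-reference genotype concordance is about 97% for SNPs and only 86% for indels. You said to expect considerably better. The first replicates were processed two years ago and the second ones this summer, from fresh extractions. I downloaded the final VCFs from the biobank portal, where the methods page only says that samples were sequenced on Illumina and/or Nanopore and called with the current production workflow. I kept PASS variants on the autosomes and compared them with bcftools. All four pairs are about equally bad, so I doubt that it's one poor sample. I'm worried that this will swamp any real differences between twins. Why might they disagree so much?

My best bet is that the batches were sequenced or called differently. Four equally discordant pairs suggest something systematic, and "current production workflow" may have meant something else two years ago. In order, I'd consider these causes:

1. The platform, depth or caller changed. Nanopore calls in particular are weaker for homopolymer indels, and shallow Nanopore reads can blur good Illumina evidence when both are called together. Not every workflow suffers, so if yours combined them, request Illumina-only calls for one pair and see whether concordance improves. Compare VCF headers and median depths, and ask the biobank for each sample's depth per platform, chemistry and workflow version. The fix is to reprocess both batches identically, ideally from Illumina reads.

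2. Difficult regions dominate the disagreement. Restrict both files to outside the GIAB difficult regions, with depth of at least 10 and genotype quality of at least 20. Request gVCFs too, since an absent variant can mean either reference or no coverage.

3. Identical indels are written differently. Run bcftools norm -f ref.fa -m -any on both files, or compare them with rtg vcfeval.

Before Thursday, read the headers, then take one pair and recalculate concordance after normalising and again after restricting. Good Illumina replicates should exceed 99.5% for SNPs and roughly 98% for indels in easy regions.

This noise would swamp true twin differences, so check whether co-twins shared a batch. If reprocessing is impossible, use only pairs processed alike. Either way, candidate differences will need read inspection and independent confirmation.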